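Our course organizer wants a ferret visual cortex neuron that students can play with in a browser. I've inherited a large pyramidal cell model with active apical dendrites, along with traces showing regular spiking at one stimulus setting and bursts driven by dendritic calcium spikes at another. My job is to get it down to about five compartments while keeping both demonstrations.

I need to preserve the distance between soma and calcium spike zone. Lumping branches shrinks it, which could cost me the bursts, and rescaling area won't replace it. I'll spend one compartment on a long, narrow link with dendritic conductances, placed just after the soma. Using this model's axial resistivity, I'll adjust its length until both demonstrations match the originals. A burstless result could mean too short or too long, so I'll scan both ways. The fix is borrowed from one Purkinje model, so I'll compare dendritic voltages too.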